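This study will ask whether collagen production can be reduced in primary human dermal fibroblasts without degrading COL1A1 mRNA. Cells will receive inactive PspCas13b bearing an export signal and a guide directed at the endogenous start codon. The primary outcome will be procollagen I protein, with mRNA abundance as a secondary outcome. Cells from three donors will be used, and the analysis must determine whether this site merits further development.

The guide promoter will be settled before the site is judged. In transiently transfected human lines, U6 guides block reporter translation by PspCas13b less effectively than U1 guides and sometimes fail. That advantage has not been established for primary cells or for blocking endogenous messages, so we will compare both.

The U1 construct will contain about 400 bp of human U1 promoter, adenosine at +1, the 30-nucleotide spacer and direct repeat, and the native downstream region with its 3′ box. The snRNA body, including its Sm site and stem-loop 4, will be omitted.

Each donor's cells will receive the identical spacer from U1 or U6 at equal doses, in replicate. Procollagen will be expressed relative to the non-targeting control for the same promoter. Cleavage by active enzyme will not serve as a substitute outcome, since it does not guarantee blocking.

If both constructs fail, we will treat the comparison as inconclusive and examine the spacer and protein expression. If U6 clearly represses and equals or exceeds U1, we will retain it. If U1 is stronger, we will adopt it without inferring a mechanism.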